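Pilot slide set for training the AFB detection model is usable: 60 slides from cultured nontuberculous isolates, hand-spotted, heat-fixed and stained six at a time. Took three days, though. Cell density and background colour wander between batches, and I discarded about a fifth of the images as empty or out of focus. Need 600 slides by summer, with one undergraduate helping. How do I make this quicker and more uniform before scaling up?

Add UV-C after heat fixation and switch to bulk staining. Cultured mycobacteria wash off plain glass, which probably explains many empty images and focus failures. Albumin holds them poorly with heat alone, but well after UV. Coated slides are another option.

Bead-vortex each isolate, let clumps settle, and adjust to one turbidity, starting near McFarland 0.5. Pipette 10 µL in 0.5% BSA over a template, air-dry, then fix on a slide warmer at 65 to 75°C for two hours. Expose face up for 10 minutes in a crosslinker (about 3.5 mW/cm²), or at least four hours under a closed cabinet's germicidal lamp. Stain in racks of 24 with timed steps, one reagent lot and a control slide. Flood slides individually, since shared baths can transfer bacilli. Image using a focus map.

Trial one rack first, shielding half, since UV can weaken staining and redden the background. Then aim for two daily, about three weeks' work. Mix isolates across batches and hold out whole isolates for testing. If the model will read sputum, spike negative sputum instead and fix it routinely for realistic backgrounds.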